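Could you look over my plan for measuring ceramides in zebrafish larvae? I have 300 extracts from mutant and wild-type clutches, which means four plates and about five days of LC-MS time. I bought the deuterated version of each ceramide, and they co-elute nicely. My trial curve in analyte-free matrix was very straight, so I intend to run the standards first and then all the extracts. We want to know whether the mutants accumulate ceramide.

One opening curve is the usual choice, but it assumes that area ratios hold steady for five days. Ceramide ratios can drift even against their own deuterated analogues, and a slope that falls by a fifth makes later extracts read a fifth low.

Run a full curve with every plate, evenly spaced, and randomise genotypes throughout. Fit each separately, weighted by 1/concentration. Calculate (area ratio − intercept)/slope from the acceptable curve nearest each injection. Drift is not inevitable, so track the slopes and six pooled controls per plate. Corrected controls should stay level.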